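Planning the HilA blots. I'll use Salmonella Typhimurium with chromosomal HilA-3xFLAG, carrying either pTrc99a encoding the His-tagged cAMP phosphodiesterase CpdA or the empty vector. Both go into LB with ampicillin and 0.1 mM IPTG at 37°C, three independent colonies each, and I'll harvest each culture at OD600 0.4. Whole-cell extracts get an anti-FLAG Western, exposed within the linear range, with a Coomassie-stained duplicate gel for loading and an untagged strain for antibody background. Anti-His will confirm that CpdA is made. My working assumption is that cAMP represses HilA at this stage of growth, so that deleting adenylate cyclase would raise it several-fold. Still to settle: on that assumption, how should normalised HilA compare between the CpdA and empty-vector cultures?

The obvious reading is that HilA should be higher in the CpdA cultures. CpdA hydrolyses cAMP to AMP, so making more of it lowers the cAMP available to CRP and mimics loss of adenylate cyclase. If cAMP represses HilA at OD600 0.4, that repression should be relieved. The rise may fall somewhat short of the deletion's, because the cyclase keeps making cAMP.

What could undo this is an effect of overexpression unrelated to cAMP, either the burden of extra protein or hydrolysis of another substrate. To change the answer, it would have to be large enough to cancel or imitate a several-fold derepression. CpdA is a small soluble enzyme, and 0.1 mM IPTG on pTrc99a is a routine induction that cells in LB generally tolerate. Both strains share the vector backbone, ampicillin and IPTG, and harvesting each at the same density largely accounts for modest differences in growth rate. The usual effect of burden is a slight fall in other proteins, which would trim the increase a little. As for other substrates, cAMP is the enzyme's established physiological target, and there is no good reason to expect a side activity to rival the loss of a signal that, on the working assumption, strongly controls HilA.

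The obvious reading holds. After normalisation to the Coomassie loading, the HilA-3xFLAG band should be clearly stronger with CpdA than with empty vector across the three colonies, plausibly by a few-fold and approaching the level expected of a cyclase deletion. The empty-vector band should be faint, since HilA is low in early exponential growth. The untagged strain should lack that band, and the anti-His signal for CpdA should appear only in the cultures carrying its gene.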